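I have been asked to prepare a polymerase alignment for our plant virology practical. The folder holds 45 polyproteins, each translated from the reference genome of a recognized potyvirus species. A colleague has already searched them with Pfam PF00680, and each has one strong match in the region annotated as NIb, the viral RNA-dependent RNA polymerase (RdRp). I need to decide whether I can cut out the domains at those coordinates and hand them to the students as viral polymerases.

I should use the coordinates as they stand and align the domains. A PF00680 match needs more scrutiny when it is the evidence that an unknown protein is viral, because the profile's source alignment has included reverse transcriptase relatives, which abound in cellular genomes. That job would call for separate RdRp and reverse transcriptase profiles and a comparison of scores. My sequences, however, all come from established potyviruses, which encode no reverse transcriptase. The search only marks the boundaries of a known enzyme, so I will extract the domains today.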